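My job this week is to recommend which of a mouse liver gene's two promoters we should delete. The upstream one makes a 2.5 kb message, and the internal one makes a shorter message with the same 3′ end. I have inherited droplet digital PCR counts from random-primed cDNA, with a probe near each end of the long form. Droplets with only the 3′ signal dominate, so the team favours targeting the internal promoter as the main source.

I cannot choose yet, because random priming splits long messages into separate cDNAs, creating false short forms. I will recopy high-quality RNA using SuperScript IV and one gene-specific primer just beyond the 3′ amplicon, which can preserve linkage over nearly 3 kb. Then I will partition that cDNA at under 20% positive droplets and recount.

Either this or one-step chemistry can still mimic fragmentation, and labs report mixed outcomes, so I will check a synthetic long transcript of known integrity alongside. The internal promoter becomes our target only if short forms still dominate.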